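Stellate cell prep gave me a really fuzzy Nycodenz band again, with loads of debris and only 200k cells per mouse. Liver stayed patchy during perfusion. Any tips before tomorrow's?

Fix the perfusion first, because a patchy liver digests unevenly, which would explain both the debris and the low yield.

The likeliest culprit is cannula position or air. Prime the line, use a bubble trap, keep the tip short of any branches, and cut the outflow vessel as soon as flow starts. The liver should blanch evenly within seconds. If it doesn't, pull back slightly and briefly clamp the outflow a few times before committing your enzymes. Run about 5 mL/min, starting with calcium-free EGTA buffer to prevent clots.

If it blanches but stays firm, suspect cool or weak enzymes. Make the pronase and collagenase fresh in calcium-containing buffer and check for 37°C at the cannula tip. If it turns to mush and gives a stringy suspension, shorten the digestion. Include DNase I, filter at 70 µm and wash twice.

For a sharper band, weigh the Nycodenz carefully, overlay very slowly, and spin at about 1,400 g for 20 minutes at 4°C with the brake off. Check the harvested cells for retinoid autofluorescence under UV.

Use older mice if you can, ideally over 12 weeks. Young C57BL/6 mice often give only a few hundred thousand cells even on a good day, so pool two or three if you need more.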